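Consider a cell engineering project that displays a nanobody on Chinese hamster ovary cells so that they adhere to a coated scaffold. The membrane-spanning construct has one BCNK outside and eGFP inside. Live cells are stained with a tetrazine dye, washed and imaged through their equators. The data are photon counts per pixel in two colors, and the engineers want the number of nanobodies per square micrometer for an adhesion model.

Dye photons report only those proteins that reacted. If the focus contains M proteins and a fraction f carries dye, then N(dye) = fM. One channel cannot separate f from M.

In solution, f = 1 − exp(−k[dye]t) would supply the missing value. Living surfaces instead show two phases, a 1-2 minute burst and a rise more than ten times slower. Tolerable staining may leave f near 0.2, so assuming 0.5 to 1 makes M about 2.5 to 5 times too small. Nor can f readily be driven to 1, because concentration, time and warmth all yield diminishing gains, and dye above about 1.6 µM can be harmful. We therefore need a second measurement of M, which eGFP provides.

1. To limit internalization, label pre-chilled cells on ice for 5 minutes at about 1.5 µM.
2. Photons become molecule numbers only when brightness is known. Solution fluorescence correlation spectroscopy at the imaging settings gives B = count rate/particle number for each fluorophore. Tetrazine suppresses emission, so the dye standard first needs 30 minutes with 500-fold excess BCNK.
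3. Below detector saturation, mean counts = N × B × pixel dwell time. Record 15-40 cells by photon counting, share one membrane mask between channels, and solve for each N.
4. About 80% of eGFP molecules fluoresce, so M = N(eGFP)/0.8 and f = N(dye)/M.
5. An equatorial membrane cuts the focus in an ellipse with lateral radius w₀ and axial radius z₀. Hence density = M/(πw₀z₀).

The derivation implies its own tests. Staining should vanish without BCNK, and f should be independent of expression. Saturating the unmodified nanobody with a fluorescent 1:1 partner should return 100% occupancy, allowing for unlabeled partner.

The value 0.2 has limited support, and laboratories disagree. Determine f in these hamster cells, and again whenever the site, dye or binding state changes.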